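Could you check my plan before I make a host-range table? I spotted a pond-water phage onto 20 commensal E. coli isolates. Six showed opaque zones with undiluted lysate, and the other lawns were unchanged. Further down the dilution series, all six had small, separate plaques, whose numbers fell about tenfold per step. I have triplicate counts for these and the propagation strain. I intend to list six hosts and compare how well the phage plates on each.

Go ahead with your table. An opaque zone leaves host status unresolved when dilution yields no individual plaques, and such pairs need a test for rising titre in broth. All six of yours gave countable plaques, which already demonstrate replication, so that test is unnecessary.

Calculate each titre as plaque count divided by the product of volume plated and dilution. Divide by the same lysate's titre on the propagation strain to obtain efficiency of plating, and give the spread across replicates. Record the other fourteen as showing no effect in the spot assay.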